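Dear student,

A strong change in one part of a mixture looks mild when measured together with parts that stay put. Geneticists meet this when asking which binding motifs are disrupted by variants that alter DNA accessibility. Across a whole tissue, irrelevant regions swamp a motif that matters in one cell type. Testing within that type's own regions can recover it. Now to your plan.

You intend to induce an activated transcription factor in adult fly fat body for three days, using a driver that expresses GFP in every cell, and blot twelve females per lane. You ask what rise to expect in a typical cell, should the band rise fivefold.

Your lane pools cells as their test pools regions, and any that fail to accumulate protein will dilute the rest. Fivefold would then be too low for responders and too high for everyone else. If only a quarter respond, they average seventeenfold, and the typical cell is unchanged.

Such patchiness can occur in fat body despite uniform GFP, though how often is unknown. So stain for the factor itself in induced and uninduced flies, matching the blot's age, dose and timing. Count all cells by a nuclear stain. If they shift together, expect about fivefold. Otherwise, measure the fraction f above a threshold set from the controls, and estimate the responders' ratio as 1 + (5 − 1)/f, assuming the others stay at baseline.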